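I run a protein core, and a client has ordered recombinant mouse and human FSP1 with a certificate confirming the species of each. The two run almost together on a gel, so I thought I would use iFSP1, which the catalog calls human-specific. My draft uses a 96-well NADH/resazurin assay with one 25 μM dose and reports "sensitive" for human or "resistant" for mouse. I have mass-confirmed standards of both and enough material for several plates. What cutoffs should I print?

Hold off on cutoffs until you have changed the dose. The catalog description reflects behavior in cells. With purified protein, expect half-inhibition around 0.3 μM for human and 13 μM for mouse, so 25 μM would remove about two thirds of the mouse activity and a correct product would fail.

First, run each standard through an iFSP1 series spanning 0.01–100 μM, stopping sooner if it precipitates. Keep the substrates exactly as they will be for certification.

Next, fit the background-subtracted rates, normalized to solvent, to 1/[1 + ([I]/IC50)^h], letting the slope h vary. Multiply the two IC50 values and take the square root. That is your test dose, likely about 2 μM, where mouse keeps most of its activity and human keeps around a seventh.

Finally, repeat that dose on separate days with both standards, and print the resulting ranges provided they are clearly separate. My figures come from a single laboratory, so yours take priority. Send borderline lots for intact mass, and tell the client that iFSP1 remains unsuitable for inhibiting FSP1 in mouse cells.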